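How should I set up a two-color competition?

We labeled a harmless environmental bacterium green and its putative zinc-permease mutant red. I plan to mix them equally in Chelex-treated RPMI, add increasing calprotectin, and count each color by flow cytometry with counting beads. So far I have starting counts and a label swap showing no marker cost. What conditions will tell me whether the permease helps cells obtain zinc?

Put about 25 µM manganese in your main competition series and leave zinc out. The ratio shifts only if one strain outgrows the other. In plain depleted medium, calprotectin deprives both of manganese as well, so they may barely divide. The unchanged ratio would then look like equal fitness.

Start by supplementing the treated RPMI with 1 mM MgSO₄, 0.1 mM CaCl₂ and 10 µM FeSO₄, and add MnCl₂ to reach 25 µM after mixing. Calprotectin's manganese capacity in µM is its concentration in µg/mL divided by 24, so this covers a 0–400 µg/mL series.

Prepare the protein in 20 mM Tris (pH 7.5), 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂, and use one part per four parts medium. Give each overnight culture an hour at 1:20 in unsupplemented treated RPMI, combine them equally, and dilute 1:50 into the assay. Set up companion series containing neither metal, 25 µM zinc alone, and both.

Follow absolute counts over time, since ratios conceal a shared stall. At roughly 10–12 hours, divide each strain's count by its count in the same medium without protein. An uptake mutant should lose ground with manganese alone and regain it with zinc. Only report IC50 values from converged fits, and only add minimal zinc to the main series if a strain won't grow there without calprotectin.

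Excess zinc also saturates the protein's manganese site, which makes rescue weak evidence on its own. Back it up using rich medium with around 10–25 µM TPEN, zinc add-back and genetic complementation.

The evidence for these conditions is slim and labs don't all agree, so try the doses, sampling time and manganese tolerance in single cultures first. These competitions won't tell you about manganese transport or the protein's full inhibitory strength.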